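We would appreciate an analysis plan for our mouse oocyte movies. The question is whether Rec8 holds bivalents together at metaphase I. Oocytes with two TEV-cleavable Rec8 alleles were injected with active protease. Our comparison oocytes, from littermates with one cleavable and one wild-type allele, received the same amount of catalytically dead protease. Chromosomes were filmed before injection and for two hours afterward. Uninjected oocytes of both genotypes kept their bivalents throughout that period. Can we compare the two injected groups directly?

The protease in your comparison oocytes is catalytically dead, so their Rec8 is never cut, and you can make the direct comparison. Heterozygotes are a concern when an active enzyme destroys the engineered share of a structure that is already assembled. Cohesin can then show something like half the complete phenotype even with a normal allele present. In your heterozygotes, both alleles' products remain whole. They control for injection and added protein, while the uninjected oocytes show that neither genotype falls apart unprovoked.

Code the movies so that the scorer cannot identify the groups. Confirm that each oocyte had intact bivalents at injection, then record the time at which they first separate. Treat oocytes still intact at two hours as censored. Plot the fraction intact over time, and compare groups with the donor female accounted for, because oocytes from one mouse are not independent.

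Reports on heterozygotes exposed to active enzyme are inconsistent. Should you ever add that condition, check it against your dead-protease group before calling it unaffected.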